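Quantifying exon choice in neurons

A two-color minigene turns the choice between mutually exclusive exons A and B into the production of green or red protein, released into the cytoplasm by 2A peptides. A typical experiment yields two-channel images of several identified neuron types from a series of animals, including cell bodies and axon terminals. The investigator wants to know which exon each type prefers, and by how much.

One neuron can give different reporter ratios in different places. In larval fly motor neurons, the dominant exon can be favored more strongly in terminals than in somata, although splicing is nuclear and the fluorophores are soluble. Pooling regions can therefore make location look like a difference in splicing. Always compare cell types within the same compartment, proceeding as follows.

1. Construct both color assignments. The upstream fluorophore must contain no stop codons when read out of frame. EGFP and mRFP1 are suitable, but TagRFP-T is not.
2. Image both compartments with each construct at unchanged settings, excluding mRFP1 aggregates.
3. Calibrate somata and terminals independently. Define R1 as red/green when B is red and R2 as green/red when B is green. Unequal detection multiplies one and divides the other, so sqrt(R1 × R2) gives the molar B:A reporter ratio. Verify that red's relative detection efficiency, sqrt(R1/R2), holds steady across cell types. Scatter of roughly a fifth is attainable in terminals.
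4. Calculate D = log2[(B/A in terminals)/(B/A in somata)] for each construct, treating animals as replicates. A shift tied to the exon retains its sign after the swap, whereas one caused by fluorophore maturation, stability or pH sensitivity reverses. Average the two D values to estimate the color-independent shift, and halve their difference to estimate the color effect.
5. Repeat with sparser expression and alternative background estimates. Stray light from adjacent somata and errors in the dim channel can survive the swap.

Predict a stronger preference for the same exon in terminals, but keep tests two-sided. Support comes from a single gene, skippable exons may show no shift, and no general conversion factor exists.

The cause is unknown, and a soluble reporter's gradient does not locate native protein isoforms. Accumulated fluorophore may also misstate native exon use substantially. Confirm proportions or localization with endogenous RNA measurements or isoform-specific tags.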